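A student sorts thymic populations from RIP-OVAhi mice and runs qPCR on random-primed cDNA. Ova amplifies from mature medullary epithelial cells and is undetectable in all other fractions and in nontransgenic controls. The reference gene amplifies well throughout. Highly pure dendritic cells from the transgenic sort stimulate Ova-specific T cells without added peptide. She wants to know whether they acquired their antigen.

**1. What is the usual approach, and its weakness?** Ordinary qPCR is used to identify producers, but it counts antisense RNA along with sense. That may explain why multiple subsets, including dendritic cells, test positive in RIP-mOVA thymus despite the shared promoter.

**2. Does that weakness matter here?** It does not. Antisense RNA can add positives, but her dendritic cells are negative in an assay covering both strands. Testing strands separately would add little.

**3. What should she conclude?** She can accept her qPCR. The dendritic cells present antigen without detectable transcript, which supports acquisition.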